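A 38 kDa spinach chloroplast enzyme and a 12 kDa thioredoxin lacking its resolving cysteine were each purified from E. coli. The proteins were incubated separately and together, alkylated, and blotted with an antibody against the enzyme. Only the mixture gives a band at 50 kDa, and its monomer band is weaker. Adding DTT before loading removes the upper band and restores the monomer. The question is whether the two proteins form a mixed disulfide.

Hastily dismissing this band as background would discard a well-supported complex. Consider where the signal comes from. At any position, it equals specific binding plus nonspecific binding to whatever else migrates there. In leaf extracts, Rubisco's large subunit supplies that second term near 50 kDa, and omitting reductant can enlarge it. These proteins came from E. coli, so Rubisco contributes nothing. The ordinary reasoning follows: joining 38 and 12 kDa gives 50 kDa, requires both proteins, consumes monomer and reverses with DTT. Report the band as the mixed disulfide.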